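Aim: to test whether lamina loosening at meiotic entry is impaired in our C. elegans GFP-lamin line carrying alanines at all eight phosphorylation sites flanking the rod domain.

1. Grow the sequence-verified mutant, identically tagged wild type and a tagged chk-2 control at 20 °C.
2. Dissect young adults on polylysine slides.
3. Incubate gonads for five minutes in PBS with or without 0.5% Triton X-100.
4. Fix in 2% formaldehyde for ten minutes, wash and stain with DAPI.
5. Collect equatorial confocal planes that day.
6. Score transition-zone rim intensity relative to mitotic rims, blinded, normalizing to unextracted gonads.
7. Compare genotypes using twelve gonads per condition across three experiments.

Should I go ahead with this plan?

The first thing I want to know is whether detergent extraction reports loosening. Triton removes membranes but leaves a well-assembled lamin network largely in place, while weakly held subunits wash out. Extracting before fixation should therefore turn a difference in assembly into a difference in rim brightness. Five minutes might be too harsh or too gentle, but the controls would show that: wild-type transition-zone rims should fade relative to mitotic rims, while chk-2 rims should resist.

Could the alanines simply change how much lamin reaches the envelope? They could, but normalizing to unextracted gonads accounts for starting abundance, and the mitotic reference absorbs much of the variation in extraction and imaging between gonads. GFP might itself perturb assembly, but all three lines share the tag. Its fluorescence should survive brief fixation and same-day imaging, and reading it directly avoids differences in antibody access.

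I wonder more about recognizing the transition zone, since chk-2 animals lack the usual crescent-shaped chromatin and the lamin mutant may cluster its chromosomes late. However, the gonad is ordered along its length, so DAPI still lets the scorer find the corresponding region by distance from the distal tip. That is an ordinary part of scoring this control and needs no redesign.

Finally, phosphatases could act in unfixed, permeabilized tissue. The incubation is short, though, and soluble enzymes and released lamin are rapidly diluted, so substantial reassembly seems unlikely. It would also show up as a missing wild-type response, rather than as a false mutant defect.

I would go ahead as planned, and I am fairly confident that the controls cover the main risks. If mutant transition-zone rims resist an extraction that depletes wild-type rims, I would read that as good evidence of impaired loosening.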